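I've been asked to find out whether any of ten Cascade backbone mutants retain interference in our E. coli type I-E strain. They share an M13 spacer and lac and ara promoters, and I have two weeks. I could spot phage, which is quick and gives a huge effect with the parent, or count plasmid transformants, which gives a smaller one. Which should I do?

I notice that I'm rating assays by the healthiest strain, when I need to detect the sickest. Where a signal appears only past some threshold, weak and absent merge. It's like sparse neuron labelling: a dilution of activating vector that lights up hippocampal cells leaves infected Purkinje cells dark, probably because they need more to switch on.

My mutants could stay just as invisible on a lawn, and I'd write off working complexes. Plaques can wholly miss partial interference, probably because the phage gets round after round of attempts. Transformation can catch it, though the evidence isn't broad.

Transformation, then. I'll add 1 mM each of IPTG and arabinose before making cells competent, with parent and no-spacer controls. Three independent batches will each get 10 ng of empty, target and seed-mismatch plasmids, in separate aliquots. If target colonies reproducibly fall below the no-spacer baseline, relative to empty vector, while mismatch colonies don't, I'll score that mutant active.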